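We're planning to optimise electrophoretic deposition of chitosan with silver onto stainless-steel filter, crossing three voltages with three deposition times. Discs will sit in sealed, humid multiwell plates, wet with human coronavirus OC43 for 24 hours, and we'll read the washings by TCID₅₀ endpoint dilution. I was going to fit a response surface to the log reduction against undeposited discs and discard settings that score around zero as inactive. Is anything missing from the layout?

You need inert plastic wells without discs on every plate, in triplicate, with matching inoculum, wetted area and contact time. A wet day on bare steel filter costs OC43 about 4.5 log of recoverable titre, against less than 1 log on plastic. Reading by endpoint dilution doesn't remove that loss, so your zero already represents a strongly performing surface.

Harvest some extra bare discs immediately, too. With mean log₁₀ TCID₅₀ per cm², immediate minus plastic gives decay, and plastic minus bare gives the steel's share. For each setting, calculate bare minus coated, then plastic minus coated as a separately labelled, nonstandard value for the whole disc. Treat undetectable titres as limits, since they cannot rank settings.

Could a deposit that scores zero still be active when wet? My best guess for silver in chitosan is yes, with the steel reference hiding it. Even so, switching to plastic only shifts every score on a plate by the same amount, and doesn't isolate the deposit's contribution.

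Report both references, describe zero-scoring settings as no better than steel, and select only settings that beat the undeposited discs.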